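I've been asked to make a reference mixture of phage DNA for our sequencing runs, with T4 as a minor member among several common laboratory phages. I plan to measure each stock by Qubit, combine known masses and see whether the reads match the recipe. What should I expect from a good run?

First, I must raise my expectation for T4. Its cytosines are hydroxymethylated and glucosylated, and in a Qubit-balanced pool it takes roughly two to three and a half times its nominal read share after single-stranded ligation. I still want that preparation, because multiple displacement amplification nearly erases T4. Judging the run against the recipe alone could make me reject a good library, so I'll read cleaned T4 and lambda stocks by both NanoDrop and Qubit, looking for a much higher NanoDrop-to-Qubit ratio in T4. Then I'll use ligation and budget for the surplus.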